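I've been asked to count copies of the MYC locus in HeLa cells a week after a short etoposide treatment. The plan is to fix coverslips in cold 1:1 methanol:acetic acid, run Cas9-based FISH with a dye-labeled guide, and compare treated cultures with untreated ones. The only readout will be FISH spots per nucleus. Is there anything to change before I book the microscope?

This fixative would worry me if antibodies came afterward. In U2OS cells it removes most γH2AX foci, whereas staining finished on methanol-fixed cells survives it. Labs differ in what they find, so with any antibody I would compare both orders against methanol alone.

But I am only counting FISH spots. There is no protein stain to lose, and the acid is what my FISH needs. I'll fix directly in the mixture, label the locus and count as planned.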